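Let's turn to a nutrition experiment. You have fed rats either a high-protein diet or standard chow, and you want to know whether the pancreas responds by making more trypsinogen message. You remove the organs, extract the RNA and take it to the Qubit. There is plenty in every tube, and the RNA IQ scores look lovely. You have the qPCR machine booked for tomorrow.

Those scores arise from dye binding, which can apparently persist after pancreatic RNase has chopped RNA too finely to amplify well. So run electrophoresis first. You want similar RNA integrity numbers, or RINs, for both diets, ideally seven or better, and you reject anything below five. The warning rests on slender evidence from newborn pig islets, where you should assume degradation on culture days zero and one, with RIN around two or three. For your rats, trust IQ only after checking it against RIN and reference-gene Ct, including some thoroughly degraded samples.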